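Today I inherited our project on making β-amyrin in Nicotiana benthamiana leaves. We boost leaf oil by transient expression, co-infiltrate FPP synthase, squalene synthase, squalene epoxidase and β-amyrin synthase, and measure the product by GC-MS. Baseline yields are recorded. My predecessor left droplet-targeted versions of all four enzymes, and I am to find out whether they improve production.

Using all four fusions together is tempting, but they may compete for droplet surface and displace the most useful one. I'll swap in one per infiltration, starting with the epoxidase and β-amyrin synthase because their substrates are oiliest. Where possible I'll try both anchor orientations, keeping enzymes with soluble substrates facing the cytosol. Only individual improvements get combined. Results differ among labs, and sharing droplets is sometimes harmless, so I'll test each mixture against the best single fusion on the same leaves, with the untargeted pathway alongside.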